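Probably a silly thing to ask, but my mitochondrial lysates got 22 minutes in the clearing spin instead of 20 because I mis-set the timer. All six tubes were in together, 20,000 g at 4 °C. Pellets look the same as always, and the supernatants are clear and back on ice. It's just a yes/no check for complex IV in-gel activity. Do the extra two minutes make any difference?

No, the extra two minutes make no difference. Solubilized complex IV barely sediments at 20,000 g in that time, and all six tubes stayed cold and had the same spin. Keep the supernatants on ice and load your gel as planned.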